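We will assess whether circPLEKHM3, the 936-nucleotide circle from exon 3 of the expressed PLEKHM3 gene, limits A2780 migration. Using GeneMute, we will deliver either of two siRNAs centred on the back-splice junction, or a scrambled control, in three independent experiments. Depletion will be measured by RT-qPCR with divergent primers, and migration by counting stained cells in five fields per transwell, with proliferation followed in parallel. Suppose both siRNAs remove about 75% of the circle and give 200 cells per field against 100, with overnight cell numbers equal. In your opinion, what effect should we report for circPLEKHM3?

Your divergent primers detect the back-splice junction, so they say nothing about linear PLEKHM3, which shares exon 3. Could its loss explain the result? A junction-centred siRNA matches the linear message over only about ten consecutive bases at either end of the exon, generally too few for efficient cleavage. Seed-mediated repression is possible, but both siRNAs would have to lower the message enough to double migration. That is unlikely, and qPCR across a linear exon boundary would check it cheaply. Unrelated off-targets are also unlikely to give matching effects, provided the two guides have different seeds.

The transwell count responds to cells reaching the underside, so extra growth or survival could mimic migration. That would require roughly twice as many cells, and your overnight numbers are equal. If the circle had no role, you would expect about 100 cells per field in every group despite successful depletion.

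I would report that depleting circPLEKHM3 by about 75% doubles A2780 transwell migration, from 100 to 200 cells per field, with both siRNAs and no detectable change in overnight cell number. This supports the conclusion that the circle restrains migration in these cells.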